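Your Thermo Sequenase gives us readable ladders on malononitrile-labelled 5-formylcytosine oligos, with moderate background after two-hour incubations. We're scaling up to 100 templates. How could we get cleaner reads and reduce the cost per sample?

I'd identify the background first, then reduce the enzyme and reaction volume. Include an untreated template and a labelled reaction without ddNTPs. Bands that persist without ddNTPs are polymerase stops or oligo impurities. If they occur throughout both templates, suspect truncated oligos. Run the primer alone and PAGE-purify it if necessary before paying to purify 100 templates. General smearing points more towards salt or leftover labelling mixture, which a desalting step should fix.

If the bands cluster at the labelled site, the adduct is causing a pause. Near pH 7, Thermo Sequenase inserts either A or G there and pauses after A. Favour G with 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP, keeping each ddNTP:dNTP ratio constant. Retest this at other pH values, and skip it if you're measuring C-to-T conversion or incorporation preferences.

Both G and A at the modified position can therefore appear even with complete labelling. Check a few templates by mass spectrometry for the 48 Da gain.

On two representative templates, compare 10, 30 and 120 minutes with full, half and quarter enzyme. Insertion at the adduct is slow, so you may need the full two hours. Choose the cheapest condition that still reads cleanly past it.

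For production, use 5 to 10 µL reactions in a well-sealed plate with a heated lid, master mixes and one shared fluorescent primer if the designs allow it. If signal or template is limiting, try 20 to 30 cycles of linear cycle sequencing, checking that it gives the same call at the adduct. Pilot eight templates before committing the rest, and keep a known labelled and untreated pair on each gel.

The biggest saving comes if you only need the base inserted at one known site. Running just the ddA and ddG lanes halves the reactions and gel space, with full ladders reserved for ambiguous samples. If you need accurate incorporation percentages across all 100, price a pooled, barcoded sequencing run instead.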